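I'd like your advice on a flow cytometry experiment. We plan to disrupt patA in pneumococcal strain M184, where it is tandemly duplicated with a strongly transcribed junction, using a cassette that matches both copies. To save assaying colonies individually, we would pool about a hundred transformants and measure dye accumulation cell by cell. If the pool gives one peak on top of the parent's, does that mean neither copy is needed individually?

No. At this locus, every transformant can have its insertion in the first copy while the highly expressed second keeps the phenotype going. Why recovery is skewed remains unknown. Counting more cells cannot reveal a mutant absent from your pool.

Keep about a dozen clones from independent transformations separate. Run copy-specific and junction PCRs against the parent, and measure only single insertions that retain the duplication. If no second-copy knockout appears, read the peak as evidence about the first copy only, and probe the second indirectly with a junction GFP reporter.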